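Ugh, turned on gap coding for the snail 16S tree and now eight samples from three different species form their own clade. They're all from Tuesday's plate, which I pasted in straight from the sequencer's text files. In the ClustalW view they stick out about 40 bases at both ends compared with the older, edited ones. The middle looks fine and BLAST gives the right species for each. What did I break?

Almost certainly the only problem is that Tuesday's reads are untrimmed. The older sequences were edited down, so the alignment pads them with gaps at both ends. Gap coding then scores those gaps as real characters, and the eight long reads appear to share evolutionary changes. The overhangs probably contain primer sequence and poor base calls, which can add further spurious indels. The clean middle and correct BLAST hits argue against contamination or a plate mix-up.

Open the chromatograms for those eight, remove the primers and low quality ends, and check doubtful calls, assembling forward and reverse reads if you have both. Realign everything and trim to the region the older sequences cover. Then regenerate the gap characters, since the old matrix will still contain the artefact. Make sure leading and trailing gaps count as missing data, usually by replacing them with question marks, so that only internal indels get coded.

For a quick confirmation first, cut the overhanging columns from a copy of your current alignment, recode and rerun. The eight should return to their own species.

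If they still group together, look at which characters they share. Single base indels near the read ends or in runs of A or T are probably calling errors, which the traces will settle. Resequence any that are too messy to read, and use the tree without gap coding in the meantime.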